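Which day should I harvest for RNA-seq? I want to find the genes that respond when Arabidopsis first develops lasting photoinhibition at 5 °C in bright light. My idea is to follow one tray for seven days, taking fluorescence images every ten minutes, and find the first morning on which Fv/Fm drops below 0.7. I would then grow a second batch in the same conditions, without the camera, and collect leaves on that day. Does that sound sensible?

Fix the imaging schedule before choosing a day. Saturating pulses ten minutes apart carry few photons, yet they can inhibit cold plants. Your tray could therefore cross 0.7 early, and you would sequence unpulsed plants that had not reached that state. Image every 60 minutes instead, with any daytime dark steps kept near two minutes to avoid another source of stress. The size of the effect is unknown, so also follow plants with predawn measurements alone. If they decline later, lengthen the interval and take your harvest day from them.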